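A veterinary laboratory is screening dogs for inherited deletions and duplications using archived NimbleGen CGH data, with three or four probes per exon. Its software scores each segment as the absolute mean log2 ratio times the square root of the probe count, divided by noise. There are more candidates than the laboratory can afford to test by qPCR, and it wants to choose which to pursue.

**Why not demand a higher score?**
The score rewards length. Genuine single-exon changes barely pass, so they would disappear while long, faint artifacts remained.

**What should be done instead?**
Call leniently, allowing two-probe segments. Keep those in which at least a third of the probes (two, if there are three) reach +0.5 or −0.8, near a full one-copy change. Then examine all plots, including uncalled exons.

**Will those cutoffs suit this platform?**
They are untested here. Try them on small, known, non-mosaic variants, and relax them if real ratios are compressed.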